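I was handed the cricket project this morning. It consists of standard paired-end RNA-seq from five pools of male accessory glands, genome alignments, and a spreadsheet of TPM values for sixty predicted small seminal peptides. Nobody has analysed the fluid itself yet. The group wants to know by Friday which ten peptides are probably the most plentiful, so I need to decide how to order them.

First I must recount each gene from start codon to stop codon only. The spreadsheet includes untranslated regions, and a long, heavily covered 3′ end could lift a scarcely produced peptide into my ten. I'll take aligned coding bases over coding length, counting mate overlaps once, scale those depths to sum to a million across all coding genes, and average the pools. Then I'll look at where the reads sit for every front-runner and sharp faller, including whether they span the mature peptide. My list stays provisional until someone measures the fluid.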